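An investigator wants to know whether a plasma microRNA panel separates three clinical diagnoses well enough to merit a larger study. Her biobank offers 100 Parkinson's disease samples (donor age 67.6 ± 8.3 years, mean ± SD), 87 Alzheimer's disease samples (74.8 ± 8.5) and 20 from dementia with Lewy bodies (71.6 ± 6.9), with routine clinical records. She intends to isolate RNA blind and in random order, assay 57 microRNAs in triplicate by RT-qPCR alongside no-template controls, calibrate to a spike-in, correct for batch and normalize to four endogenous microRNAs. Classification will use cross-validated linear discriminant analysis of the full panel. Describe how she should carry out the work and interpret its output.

Age deserves a rough calculation first. The Parkinson's and Alzheimer's groups differ by 7.2 years, or about 0.86 standard deviations, so age itself would separate them with an area under the ROC curve (AUC) near 0.73. Plasma microRNAs generally track age weakly within an elderly population. Even a panel correlating with age at 0.3 to 0.5 would yield an AUC of only roughly 0.57 to 0.62 by that route. Age could thus contribute to marginal separation but is unlikely to create strong separation, and the broad overlap permits adjustment from the records.

The small Lewy body group limits precision. Linear discriminant analysis pools covariance across all 207 samples, making 57 predictors workable, especially with shrinkage. However, sensitivity estimated from 20 donors will be uncertain by roughly 20 percentage points either way, and overall accuracy could conceal failure in that class. This restricts the claim without undermining a pilot.

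She can proceed as planned, spreading diagnoses across extraction batches and plates, excluding hemolyzed samples and failed reactions by preset rules, and confirming that the four reference microRNAs are stable across groups. Triplicates should be averaged per donor, with batch correction, imputation and scaling fitted within stratified training folds. She should report the held-out confusion matrix, pairwise AUCs and balanced accuracy, for which chance is one third, and compare a model using age and sex with one that adds the panel. Clear added discrimination, with AUCs around 0.8 or higher as a rough guide, would merit a larger study, whereas values near 0.6 would offer little encouragement. A positive result would show separation of these clinically diagnosed groups, provisionally for Lewy body dementia, leaving performance in newly presenting, untreated patients for the larger study to establish.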